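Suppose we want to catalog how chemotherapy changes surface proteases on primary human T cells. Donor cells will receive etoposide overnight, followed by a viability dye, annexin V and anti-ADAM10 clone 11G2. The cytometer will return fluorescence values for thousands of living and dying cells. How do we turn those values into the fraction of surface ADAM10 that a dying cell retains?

Fluorescence arises from bound antibody plus background. Approximately, S = B + kNA, where B is background, k is the reagent's brightness factor, N is the number of surface molecules and A is the fraction with an accessible epitope.

Subtracting background and dividing cancels k:

R = (apoptotic S − apoptotic B) / (live S − live B).

Thus R equals relative abundance multiplied by relative accessibility, and one antibody cannot separate them. This matters in staurosporine-treated CEM cells, where apoptosis nearly erases 11G2 staining while ADAM10-dependent CD43 shedding climbs.

For etoposide-treated primary cells, first calculate R from dye-excluding annexin V-positive and annexin V-negative populations. If it stays near one, keep 11G2.

Otherwise, obtain a second R on parallel intact, unfixed cells, using a knockout-validated antibody to an extracellular epitope outside the disintegrin domain that 11G2 recognizes. Both ratios share N, so a drop unique to 11G2 supports masking and makes the second antibody worth trying as a replacement. If both drop, both epitopes could still be hidden. In that case, surface-biotinylate equal numbers of intact, annexin-sorted cells on ice, capture with streptavidin, and estimate retention from the mature ADAM10 immunoblot band.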